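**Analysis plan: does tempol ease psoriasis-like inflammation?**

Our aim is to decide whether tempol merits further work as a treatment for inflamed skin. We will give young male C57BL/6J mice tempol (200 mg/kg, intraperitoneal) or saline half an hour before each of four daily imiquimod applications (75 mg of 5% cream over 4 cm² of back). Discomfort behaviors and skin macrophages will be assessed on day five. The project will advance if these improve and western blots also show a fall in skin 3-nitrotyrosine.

The blot criterion will be judged in a separate set of mice, collected about 30 minutes after the day-four injection. Day-five skin is unsuitable for that decision because tempol's early lowering of the signal has worn off 24 hours after a dose. Using it could leave us with fewer macrophages, less discomfort and an unchanged blot, and lead us to drop the project over a sampling choice.

The early set will include healthy mice and diseased mice given tempol or saline. Both diseased groups will share the same intervals from cream and from injection to collection. We will space injections to suit the pace of dissection and freeze each sample at once.

For each animal, we will divide whole-lane 3-nitrotyrosine intensity by GAPDH intensity. Tempol will be compared only with saline collected at the same time. Any blots of day-five skin will be analyzed separately as a measure of persistence.

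We will advance the project if tempol reduces macrophage counts and discomfort in the main groups and lowers the blot signal in the 30-minute set.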